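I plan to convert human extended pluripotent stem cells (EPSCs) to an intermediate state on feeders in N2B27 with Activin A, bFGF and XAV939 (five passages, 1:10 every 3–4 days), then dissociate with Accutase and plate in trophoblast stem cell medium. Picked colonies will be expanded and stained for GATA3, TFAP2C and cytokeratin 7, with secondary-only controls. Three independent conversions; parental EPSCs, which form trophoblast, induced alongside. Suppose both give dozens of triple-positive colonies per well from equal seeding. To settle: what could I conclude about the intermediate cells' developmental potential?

You could conclude that the intermediate cells retain the ability to form trophoblast-like cells, with a colony yield broadly comparable to that of the parental EPSCs under this induction.

The alternative I would weigh is that some EPSCs never converted and supplied the colonies. Five passages at 1:10 dilute the starting material about 100,000-fold, so non-dividing or slowly dividing leftovers would be negligible. To persist in quantity, EPSCs would have to keep pace with the culture for 15 to 20 days while holding their identity without their own maintenance medium.

The colony counts are the stronger argument, because they do not depend on how fast any leftovers grew. The parental wells show what a whole population of EPSCs yields. If 1% of the intermediate culture were unconverted, those cells should give roughly a hundredth of that yield, which is less than one colony per well. Even 10% would give only a handful. To account for dozens, residual EPSCs would have to make up much of the culture, meaning that conversion had largely failed three separate times, or else become many times more efficient than the parental cells. Neither is a reasonable reading of this result. A lingering minority would have mattered if the intermediate wells had produced only an occasional colony.

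Co-expression of GATA3, TFAP2C and cytokeratin 7 in expandable colonies, with clean secondary-only controls, supports a trophoblast stem cell-like identity, and the three independent conversions show that the response is reproducible. The result can be written up as follows: after five passages in Activin A, bFGF and XAV939, the cells remain competent to generate trophoblast stem-like colonies, with no obvious loss of efficiency relative to EPSCs.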